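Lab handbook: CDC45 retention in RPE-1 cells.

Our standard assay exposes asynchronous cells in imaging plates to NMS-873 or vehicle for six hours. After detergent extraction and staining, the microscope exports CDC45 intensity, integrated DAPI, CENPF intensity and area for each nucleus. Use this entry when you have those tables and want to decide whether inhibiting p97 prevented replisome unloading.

Each DAPI histogram arises from cells entering and leaving phases. Inhibiting p97 appears to slow all these transitions together, so a nearly motionless culture can look normal.

1. Label spare wells with 10 µM EdU for 20 minutes before dosing, and fix a baseline sample. This matters most, because it defines a cohort you can follow.
2. Wash, then add drug or vehicle. Washing keeps later S-phase entrants unlabelled.
3. Fix at three hours, six hours and when controls finish replication, so that delays have time to show.
4. Stain for EdU, DNA and phospho-histone H3 to locate the cohort and count mitoses.
5. Measure advance in undivided labelled nuclei as the rise in (mean DAPI − G1 peak)/(G2 peak − G1 peak). Verify that controls approach 1. Count labelled 4N and new G1 cells to capture finishers.
6. Pulse separate wells at the endpoint to check synthesis.
7. Inspect G2 gates, because treatment dims CENPF and yields smaller nuclei.
8. Attribute excess G2 CDC45 to failed unloading only if advance and synthesis are normal, since stalled forks also hold CDC45. Otherwise, seek confirmation through UBXN7 depletion.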